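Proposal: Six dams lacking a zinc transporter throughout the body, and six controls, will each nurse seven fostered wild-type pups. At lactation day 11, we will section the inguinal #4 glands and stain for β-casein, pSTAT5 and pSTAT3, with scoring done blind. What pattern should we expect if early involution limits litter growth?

Review: The proposal explains a whole animal's performance from one of several working parts. Where such parts can shut down independently, a sound one says little about its neighbours. The pups draw on every pair, so your hypothesis could be correct and these sections still show normal signalling and abundant casein. You would then abandon the right explanation.

Mouse gland pairs are not interchangeable. Thoracic #3 can regress severely in a dam whose #4 markers are normal, although nobody knows why or how commonly. I therefore cannot predict a positive result at #4.

Please collect #3 and #4 from all twelve dams, including any gland that looks shrunken. Process them separately, add cleaved caspase-3 and alveolar counts, and compare genotypes within each position. The pattern to seek, in either gland, is alveolar loss with increased pSTAT3 and cell death and decreased pSTAT5.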